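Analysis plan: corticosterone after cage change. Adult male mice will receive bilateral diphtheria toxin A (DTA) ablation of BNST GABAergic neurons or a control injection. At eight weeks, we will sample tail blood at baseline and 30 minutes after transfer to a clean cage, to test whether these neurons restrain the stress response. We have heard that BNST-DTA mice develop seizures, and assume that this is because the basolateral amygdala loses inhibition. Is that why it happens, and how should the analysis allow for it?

The cage change is both our stressor and a setting in which these mice are particularly prone to seize. Essentially all ablated males are epileptic by two months, and more than a third die by four. A simple hormone comparison would therefore set epileptic mice against healthy ones, with some samples possibly drawn just after a seizure.

The seizures require glutamatergic neurons of the posterior basolateral amygdala, and ablating those cells at the same time prevents both seizures and deaths. Loss of feedback inhibition onto them is the favored account, but the same protection would be expected if they merely passed on seizures arising elsewhere. Our procedure will work under either account.

1. Before interpreting corticosterone, we will film both groups through the eight-week transfer, at the usual sampling hour, until the second blood draw.
2. A blinded observer will assign modified Racine scores: facial movements, 1; head nodding, 2; clonus of one forelimb, 3; bilateral clonus with rearing, 4; falling, 5; death, 6. We will also review all unexplained deaths. Mice with uneventful films may still have subtle or occasional seizures.
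3. Seizure signs or unexplained immobility will lead first to synchronized video and EEG in a subset of each group, throughout a cage-change test with blood sampling. We will record at 1 kHz from frontal and parietal skull screws against a cerebellar reference.
4. We will align immobile periods and blood draws with the trace, marking epileptiform discharges and the high-amplitude bursts with subsequent flattening that identify generalized seizures.
5. We will compare the corticosterone rise between groups with and without sessions affected by seizures or recovery, recognizing that chronic epilepsy might account for any difference that persists.

If the mice seize, we will report the hormone result as the effect of an ablation that also produces epilepsy, and withhold the claim that these neurons normally restrain the stress response.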